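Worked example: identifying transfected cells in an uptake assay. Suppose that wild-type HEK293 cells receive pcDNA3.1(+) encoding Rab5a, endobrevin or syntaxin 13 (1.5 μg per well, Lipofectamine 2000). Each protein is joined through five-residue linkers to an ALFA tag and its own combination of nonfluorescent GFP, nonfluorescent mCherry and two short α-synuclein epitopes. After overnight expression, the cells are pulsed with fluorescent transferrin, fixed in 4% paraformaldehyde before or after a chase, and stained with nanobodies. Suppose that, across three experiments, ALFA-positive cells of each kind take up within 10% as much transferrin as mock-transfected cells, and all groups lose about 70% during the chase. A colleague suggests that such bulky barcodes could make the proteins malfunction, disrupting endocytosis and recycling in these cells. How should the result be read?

The concern is physically reasonable. Each fluorescent protein domain adds about 27 kDa, comparable to Rab5a or syntaxin 13 and more than endobrevin. An overexpressed fusion could sequester partners or form unproductive SNARE complexes. To compromise this assay, however, it would have to change how much transferrin enters or leaves. Uptake is within 10% of mock, and the fraction lost during the chase is the same. With about 30% remaining, the chase has not simply emptied every cell, so a substantial recycling block should have been visible.

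The comparison could also mislead if the groups differed in some other way that hid a defect. Mock transfection accounts for lipid exposure, and scoring ALFA-positive cells prevents untransfected neighbours from diluting an effect. Those cells do carry extra nanobody fluorescence, which would not cancel against mock if it leaked into the transferrin channel. However, enough leakage to conceal poor uptake would persist through the chase and reduce the apparent fractional loss. Matching both measurements for three different constructs would require an implausible set of compensating errors.

A remaining distinction is that wild-type cells retain their endogenous proteins. An inactive but harmless fusion could therefore give the same result as a functional one. That would matter for a claim that the fusions can replace the native proteins, which would require rescue in depleted cells. It does not affect their use for identifying transfected cells.

The result should be read as good evidence that these barcoded constructs do not appreciably disrupt transferrin endocytosis or recycling after overnight expression. The disruption the colleague proposes was tested in the relevant cells and did not appear, so the barcodes are suitable for identifying cells in this assay.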